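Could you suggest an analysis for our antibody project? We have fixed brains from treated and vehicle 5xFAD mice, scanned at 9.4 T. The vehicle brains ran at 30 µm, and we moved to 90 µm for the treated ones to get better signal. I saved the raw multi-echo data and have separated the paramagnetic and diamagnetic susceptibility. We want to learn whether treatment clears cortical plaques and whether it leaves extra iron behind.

Bring the vehicle scans to 90 µm from the raw data before you test anything. In cortex like yours, DECOMPOSE-QSM tends to return more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|) as voxels grow. Your protocol change alone could therefore look like plaque clearance with iron deposition.

Denoise the complex data and retain matching echoes at roughly 3–15 ms. Crop vehicle k-space to 45, 60 and 90 µm without changing the field of view. For each version, redo unwrapping, background removal, per-echo inversion and decomposition, holding physical kernel sizes constant. Smoothing your existing maps would skip the stages where the bias enters.

In a common cortical mask free of vessels and artifacts, track PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) across sizes. The trend has had little testing, so let those curves tell you its size. Then compare the arms at 90 µm.

Expect that resolution to lose over half the plaque loading and nearly all the counts, despite the better signal. Settle clearance with amyloid staining, and stain for ferritin too.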